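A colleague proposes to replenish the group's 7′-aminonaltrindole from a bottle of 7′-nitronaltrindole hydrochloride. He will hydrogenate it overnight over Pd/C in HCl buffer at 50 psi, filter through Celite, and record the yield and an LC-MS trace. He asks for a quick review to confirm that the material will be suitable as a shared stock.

The reduction needs revising. As written, it produces a monochlorinated amine that would enter the stock and could react in everyone's later couplings.

He should liberate the free base and dissolve 690 mg in 30 mL of ethanol. Next come 2 teaspoons of wet Raney nickel, in portions, and 561 μL of hydrazine (7.7 equivalents), dropwise. The mixture is stirred for 1 hour at ambient temperature under nitrogen, with venting. The toxic hydrazine belongs in a hood, and the filtered nickel must remain wet because it can ignite.

Is the fix certain? The nickel procedure is established for this substrate and gives clean amine in good yield without chromatography. Merely swapping HCl for acetic acid carries less assurance. That version gives a good yield and is expected to avoid chlorination, but he would have to examine the crude for a separate 3:1 peak pair at m/z 464/466. He should use free base there too, as his bottled salt supplies chloride.

I recommend making the stock with nickel and hydrazine.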